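Can a sample become purer and less faithful at once? Short DNA does when cleaned on magnetic beads. With roughly 40% isopropanol, strands of 60 nucleotides mostly bind, while those of 30 mostly wash away. Wherever wanted molecules differ in their grip, purification rewrites their proportions.

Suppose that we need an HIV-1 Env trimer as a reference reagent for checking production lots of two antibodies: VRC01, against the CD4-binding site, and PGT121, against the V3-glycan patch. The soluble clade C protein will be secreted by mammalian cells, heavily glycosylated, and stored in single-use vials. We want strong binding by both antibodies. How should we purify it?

These trimers also vary, in their sugars, and an antibody column can sort them much as beads sort strands. A poor choice could discard the best binders and leave a weak reagent.

There is no simple ruler like length here, however. A column can change binding far from its own epitope, probably through those sugars, while delivering perfectly native-looking trimers. In one clade C trimer, the apex antibody PGT145 yields poorer VRC01 and PGT121 binders than PGT151 or 2G12 does.

Provisionally favour the latter two, but try all three on portions of one harvest. Follow with identical size exclusion, titrate both Fabs against equal amounts of captured trimer, and write the best-performing column into the reagent's specification.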